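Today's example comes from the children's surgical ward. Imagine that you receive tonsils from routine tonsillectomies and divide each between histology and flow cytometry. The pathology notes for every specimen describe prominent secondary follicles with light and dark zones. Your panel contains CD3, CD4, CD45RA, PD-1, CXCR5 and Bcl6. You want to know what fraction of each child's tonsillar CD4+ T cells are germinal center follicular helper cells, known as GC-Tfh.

The standard PD-1^hi CXCR5^hi gate is the right tool here. To see why, recall when it gets us into trouble. Early in a primary response, as in mouse lymph nodes about a week into influenza, T cells can acquire that surface profile ahead of any germinal center. They express Bcl6, but at a middling level well short of what mature GC-Tfh carry. Naming them GC-Tfh assigns them to a structure that has yet to form.

Now reread the pathology notes. Secondary follicles with light and dark zones contain mature germinal centers, and every specimen has them. The concern about sampling too early does not apply, and you need no time course.

So select live, single CD3+ CD4+ cells, take the CD45RA-negative population, and draw your usual gate around the brightest PD-1 and CXCR5 events. Divide that count by all CD4+ T cells for each donor. Published Bcl6 patterns are not uniform, so make the routine check that your gate has the strongest Bcl6 staining among these T cells. Then report the fractions.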